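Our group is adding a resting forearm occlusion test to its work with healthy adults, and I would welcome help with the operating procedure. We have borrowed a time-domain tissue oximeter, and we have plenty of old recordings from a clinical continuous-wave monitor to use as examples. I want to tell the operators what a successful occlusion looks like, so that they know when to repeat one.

Your example traces come from a different kind of oximeter, and that could make good occlusions look like failures. Time-domain readings may fall less than half as fast, whatever depth sensitivity or oxygen-consumption estimates suggest.

Build the examples around the borrowed device. With 2.5 cm spacing on lean brachioradialis, provisionally allow 4 points per minute, taking 70% to around 58% in three minutes. That guide has limited support, so refine it using your own first-minute slopes. Have operators judge the cuff by disappearance of the finger pulse, and never repeat for slowness alone.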